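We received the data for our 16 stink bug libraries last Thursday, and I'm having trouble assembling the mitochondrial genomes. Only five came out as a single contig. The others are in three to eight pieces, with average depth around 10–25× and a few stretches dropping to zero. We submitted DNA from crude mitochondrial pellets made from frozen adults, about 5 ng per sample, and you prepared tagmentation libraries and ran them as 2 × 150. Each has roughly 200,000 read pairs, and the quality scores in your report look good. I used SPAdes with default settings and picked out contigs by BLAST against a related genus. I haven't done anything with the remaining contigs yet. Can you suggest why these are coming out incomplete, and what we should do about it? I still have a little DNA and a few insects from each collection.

Most likely you have too few mitochondrial reads. Your depth implies under 1% are mitochondrial, plausible for crude pellets from frozen insects. Tagmentation and PCR also underrepresent AT-rich stretches, leaving gaps.

First, BLAST all remaining contigs against your best complete assembly, since the related genus may have missed divergent pieces. Reassemble adapter-trimmed reads with GetOrganelle, seeded with that assembly, then map them back. Well-covered breaks suggest repeats or assembly trouble, while empty ones need more data.

If gaps remain and duplication is low, I'd resequence the eleven libraries to 2 million pairs each, giving roughly 100–250×. If duplication is high, make ligation-based libraries from thoracic muscle DNA. Nuclear DNA can survive a 1,000 × g spin, so clear the homogenate again at about 6,000 before pelleting mitochondria at 13,000. Tune that middle spin for stink bugs by qPCR.

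Save your leftover DNA for PCR and Sanger sequencing across stubborn gaps. For gene-based phylogenies, you can leave the control region unfinished.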